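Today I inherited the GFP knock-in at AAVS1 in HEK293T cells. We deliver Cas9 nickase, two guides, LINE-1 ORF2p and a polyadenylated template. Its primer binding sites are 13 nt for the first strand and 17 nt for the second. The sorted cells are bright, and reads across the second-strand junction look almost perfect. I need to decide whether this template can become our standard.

I still need the first-strand junction, where about half the reads could carry indels. ORF2p tolerates mismatches and favors poly(A), apparently letting it prime on the tail without dimming GFP.

I will sequence that end, cutting the gel broadly to retain longer and shorter products, and look for A/T runs or a duplicated binding site. Meanwhile, I will rebuild with both sites at 30 nt, which may give around 80% clean reads without sacrificing yield. Going to 50 nt risks fewer insertions. These estimates are thinly supported, so I will recheck both ends and efficiency.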